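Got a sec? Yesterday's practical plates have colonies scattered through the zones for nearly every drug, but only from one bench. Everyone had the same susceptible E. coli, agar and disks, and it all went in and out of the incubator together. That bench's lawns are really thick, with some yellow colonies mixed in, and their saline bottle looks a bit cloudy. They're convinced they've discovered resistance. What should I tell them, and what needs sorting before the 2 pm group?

Tell them it's almost certainly a mixed culture, and the saline is the prime suspect. Sterile saline should be clear, and yellow colonies don't belong in their E. coli. Resistance to several unrelated drugs is very unlikely to arise overnight, and the other benches are their control. The thick lawns add to the effect, because a heavy inoculum shrinks zones and leaves survivors.

Before 2 pm, remove that bottle and any suspensions made from it. Disinfect the bench, replace its opened swabs, loops and tubes, and put out fresh sterile saline, ideally in single-use aliquots. Check other bottles from the same batch, and look at that bench's source plate for yellow colonies. If in doubt, give them a pure plate from a bench that got clean results.

A Gram stain of the saline takes about ten minutes and could settle it before class, although a negative smear won't clear it. Also plate about 100 µL on nutrient agar alongside fresh saline, and streak out their source culture. Growth from the old saline confirms the bottle was contaminated, while a mixed source streak implicates the culture. If both are clean after 48 hours, handling is the likeliest cause.

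Show the next group what 0.5 McFarland looks like against a lined card, as it's much fainter than most students expect. Have them pick only well isolated, matching colonies, press the swab against the tube to remove excess liquid, and streak a purity plate from their suspension.

You can give yesterday's group credit for noticing something real, since the contaminant may well be naturally resistant to some of those drugs. Ask what they'd need to prove their claim: a pure isolate from inside a zone, identified as E. coli and still resistant when retested at the right density. Keep their plates taped shut for that discussion because the organism is unknown, then autoclave them along with the saline once you've sampled it.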